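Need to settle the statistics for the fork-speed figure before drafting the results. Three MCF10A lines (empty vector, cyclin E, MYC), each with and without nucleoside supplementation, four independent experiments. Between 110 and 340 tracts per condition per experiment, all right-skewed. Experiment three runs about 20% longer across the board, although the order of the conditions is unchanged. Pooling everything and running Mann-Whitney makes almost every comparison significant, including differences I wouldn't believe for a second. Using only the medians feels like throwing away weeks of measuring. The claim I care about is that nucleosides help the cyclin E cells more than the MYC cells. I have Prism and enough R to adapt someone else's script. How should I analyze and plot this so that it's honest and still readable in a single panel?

Analyze the log of each experiment's medians, with experiment as a block, and test directly whether the nucleoside effect differs between cyclin E and MYC. Your measuring isn't wasted, because it makes those medians precise. Pooling treats thousands of tracts as independent replicates when you have four, hence the unbelievable P values.

1. Make a table of 24 rows with columns for experiment, line, nuc and median speed. Taking logs turns experiment three's 20% shift into a constant that the block absorbs, so keep it in without normalizing.

2. In R, make the first three columns factors, with untreated as the first nuc level, and fit `fit <- lm(log(speed) ~ experiment + line * nuc, data = d)`. Check the residual plot for outliers or uneven spread.

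3. Load emmeans and run `contrast(emmeans(fit, ~ line * nuc), interaction = "revpairwise", infer = TRUE)`. The cyclin E versus MYC row is your primary test. Check its direction, then exponentiate the estimate and limits to get the ratio of the two fold improvements. Apply Holm correction to any secondary comparisons.

4. Draw a SuperPlot with six columns, paired by line. Show the tracts as small pale gray points, overlay the four medians colored by experiment, and connect each untreated median to its supplemented partner. Use one bracket between the cyclin E and MYC pairs, giving the ratio, 95% confidence interval and P value.

5. Write it as "Nucleosides increased fork speed X-fold in cyclin E cells and Y-fold in MYC cells," followed by that comparison. Give n = 4 and the tract counts in the legend.

To stay in Prism, calculate log(supplemented/untreated) for each line in each experiment and compare cyclin E with MYC by paired t test. The estimate is identical, though usually with less power.

If cyclin E forks start slower, they have more room to recover, so also report how close each line gets to vector. If the interval includes 1, describe the difference as unresolved, even if only cyclin E's own rescue is significant.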